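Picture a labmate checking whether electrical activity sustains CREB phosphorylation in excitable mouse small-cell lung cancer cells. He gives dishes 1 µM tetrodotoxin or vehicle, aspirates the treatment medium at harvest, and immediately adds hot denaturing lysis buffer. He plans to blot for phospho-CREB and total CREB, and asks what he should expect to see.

Treating cells and assaying them afterwards is routine, and its flaw appears when living cells spend time without the blocker. After tetrodotoxin washout, these cells can have elevated phospho-CREB and form more colonies.

His cells, however, pass straight from drug into denaturing buffer, leaving no time to recover. The lysate captures the blocked state. Because activity raises phospho-CREB in these cells, he should expect a lower signal if ongoing firing sustains it. He should harvest as planned, divide phospho-CREB by total CREB, and read the difference from vehicle as the effect of block.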